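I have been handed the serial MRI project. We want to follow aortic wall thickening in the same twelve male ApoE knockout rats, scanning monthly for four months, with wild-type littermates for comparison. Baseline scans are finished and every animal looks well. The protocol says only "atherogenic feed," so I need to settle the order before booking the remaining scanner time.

Most people would reach for a Paigen diet with 21% fat, 1.25% cholesterol and 0.5% cholic acid, to get walls thick enough to image. That could leave me with no knockouts for the second scan. It can kill them all inside two weeks, apparently from pulmonary edema, while wild-type rats eat it for months. Weekly weighing could easily miss so sudden a decline.

Chow gives mild root lesions, so I should first ask whether we can resolve those. If we cannot, I will try a cholate-free Western diet in a few knockouts for four weeks or more, leaving the imaging cohort on chow. I will check breathing and activity twice daily from the outset, and measure lipids at baseline, around day five and weekly. A continuing steep rise means stopping the feed, and labored breathing means euthanasia. Edema or fat emboli at necropsy would rule the diet out.

The evidence is thin and laboratories disagree, so I need this check in our own line. Even after a clean pilot, I will keep watching for later deaths.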